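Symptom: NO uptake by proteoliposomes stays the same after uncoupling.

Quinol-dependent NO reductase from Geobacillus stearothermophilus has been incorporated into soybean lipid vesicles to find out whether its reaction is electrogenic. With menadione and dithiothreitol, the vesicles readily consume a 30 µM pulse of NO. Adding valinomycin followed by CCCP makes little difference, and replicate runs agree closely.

Check whether the ionophores inhibit the enzyme in detergent, where there is no gradient to release. Using your usual donor and doses, test valinomycin, CCCP and the pair, and calculate f = rate with additive / rate with solvent. Losing about a third of the activity to valinomycin would erase a 1.5-fold stimulation, however good the replicates. Such inhibition is not established for every enzyme, so rely on your own f.

Next, take fresh vesicles and add only a protonophore with f close to 1, trying 10 µM CCCP first. Let separate treated and untreated runs consume all their NO. Divide the treated slope by the untreated slope at a shared concentration near peak activity, typically 5–10 µM. Above roughly 20 µM, NO can hold back the uncoupled sample disproportionately.

If the ratio approaches 2, confirm it with phenazine methosulfate/ascorbate, and check that a cytochrome c-dependent NO reductase shows no stimulation. Passing both checks supports electrogenicity, though not pumping. If it stays near 1, measure membrane potential directly, since a gradient-insensitive step may limit turnover.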